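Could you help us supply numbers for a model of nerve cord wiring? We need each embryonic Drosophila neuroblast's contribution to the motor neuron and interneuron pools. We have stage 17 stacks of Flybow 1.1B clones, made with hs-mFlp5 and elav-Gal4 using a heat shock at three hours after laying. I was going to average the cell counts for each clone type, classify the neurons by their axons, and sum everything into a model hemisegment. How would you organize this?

Fill the gaps in your sampling before you sum anything. The reporter appears to recombine after a neuroblast delaminates, and often after it has divided once. Your early shock will therefore underrepresent late lineages and omit the oldest cells of many others. The model would inherit both errors.

1. Sort your existing clones by lineage. Look especially for shortages of NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4, roughly a fifth of the lineage set.
2. Add a separate cohort shocked only at stage 11, about 6–7 hours after laying. This is the most important change. Keep another at stages 5–8, about 2.5–3.5 hours, and start both from one-hour collections at 25°C.
3. Put sealed agar plates in a 37°C bath, starting at 28 minutes and tuning for separable clones.
4. Slow further recombination at 14.5°C, then recover brightness at 25°C. Allow 16–18 hours cold and 5.5 warm for early embryos, or 20 cold and 2 warm for late ones.
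5. Acquire live stacks at stages 16–17. Use the default GFP for orientation, and identify clusters from their location and visible tracts.
6. Keep cohorts apart when averaging. Early lineages marked at stage 11 lack several progeny and would drag the means down.
7. Treat your counts as lower bounds, and record omissions against dye-labeled references. NB1-1 may always lack aCC and pCC, NB1-2 may lack TB, and NB4-2 will seldom include RP2. Because aCC and RP2 are motor neurons, this directly affects your motor pool. For complete totals, use DiI labeling of single neuroectodermal cells.

The evidence for this timing is indirect, so monitor which lineages each cohort yields, and shift the shock toward delamination for any that stay uncommon. If one never appears, as may happen with NB5-5, enter it as unmeasured rather than zero.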